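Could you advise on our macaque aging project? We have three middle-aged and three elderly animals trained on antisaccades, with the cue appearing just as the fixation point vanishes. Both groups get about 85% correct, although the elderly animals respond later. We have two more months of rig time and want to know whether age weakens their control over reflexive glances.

Equal averages can hide differences, since they combine capture, lapses and waiting. Interleave 100 ms and occasional 200 ms gaps, allowing movement from fixation offset, before the cue. Retain early saccades and plot each animal's accuracy against saccade onset minus cue onset. Compare the dips and when accuracy recovers to 75%, taking lapses only from each group's plateau. Capture should peak around 100 ms, as in urgent human tasks, whereas unhurried humans often err at 160–250 ms. Findings vary between labs, so first confirm the dip in a pilot.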